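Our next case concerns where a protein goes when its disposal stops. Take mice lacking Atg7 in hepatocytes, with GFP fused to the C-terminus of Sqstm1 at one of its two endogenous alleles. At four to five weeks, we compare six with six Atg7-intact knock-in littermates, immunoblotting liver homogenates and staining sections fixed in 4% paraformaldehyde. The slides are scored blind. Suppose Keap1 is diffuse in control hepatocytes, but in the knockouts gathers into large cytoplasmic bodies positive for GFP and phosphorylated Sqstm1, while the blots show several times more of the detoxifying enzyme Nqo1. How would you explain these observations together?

I start with supply and disposal. Sqstm1 normally turns over by autophagy within hours, so weeks without Atg7 could raise it roughly tenfold or more, enough to condense with ubiquitinated proteins. Keap1 is fairly scarce, roughly a micromolar or less, so it could be outnumbered. Unmodified Sqstm1 binds it weakly, but phosphorylation at serine 351 raises the affinity by an order of magnitude or more, enough to compete with Nrf2's weaker binding motif. Nrf2 normally lasts roughly twenty minutes, so it would build up quickly, leaving ample time for Nqo1 to follow.

Could GFP itself create the bodies? It would have to drive clustering at endogenous expression, yet the controls carry the same allele and show diffuse Keap1. GFP's weak self-association is also minor beside Sqstm1's own polymerisation. Could fixation relocate Keap1? Crosslinking takes minutes or longer and can alter small condensates, but is unlikely to build micrometre-sized bodies only in knockouts, and cannot raise Nqo1 in unfixed homogenates.

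I would conclude that blocked autophagy lets phosphorylated Sqstm1 accumulate in bodies that sequester Keap1. Nrf2 then escapes Keap1-dependent ubiquitination, enters the nucleus and induces antioxidant response genes, including Nqo1.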